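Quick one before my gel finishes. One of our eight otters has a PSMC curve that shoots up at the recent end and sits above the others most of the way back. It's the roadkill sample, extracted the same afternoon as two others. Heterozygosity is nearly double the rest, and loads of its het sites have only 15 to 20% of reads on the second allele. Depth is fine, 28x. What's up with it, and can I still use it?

It's most likely contaminated with another otter's DNA. True hets should cluster around 50% of reads, and a second animal adds false ones at low fractions, which inflates PSMC's Ne.

Check whether the minor alleles at those sites match the genotypes of the two otters extracted that afternoon, then the other five. If one carries nearly all of them, that's your source. Two mitochondrial haplotypes would also support a mixture.

If none matches, classify a subset of reads with Kraken2 and BLAST some carrying the minor alleles, since roadkill can pick up scavenger DNA. You can usually remove that by mapping to both genomes together. Damage is less likely at those fractions, but would show as mostly C to T or G to T changes.

Leave this curve out for now. The best fix is to re-extract from clean interior tissue, alongside a blank, and resequence. Filtering on allele balance is tempting, but at 28x true and false hets overlap too much for a trustworthy curve. If there's no tissue left, seven otters are plenty for PSMC. Do plot allele balance for the other two from that afternoon, in case it went both ways.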